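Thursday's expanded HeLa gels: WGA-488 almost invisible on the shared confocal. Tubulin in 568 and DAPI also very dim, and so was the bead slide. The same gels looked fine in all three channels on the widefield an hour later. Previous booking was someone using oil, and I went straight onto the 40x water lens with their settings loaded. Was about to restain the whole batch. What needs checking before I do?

Don't restain. The beads were dim too and the gels looked fine on the widefield afterward, so the fault is in the confocal's optics or settings. Check these in order, using the bead slide.

1. Oil on the water lens is the best bet, possibly carried over from the stage insert or a slide. Inspect the front element, clean it with lens tissue and the facility's approved solvent, and wipe the insert and slide. Apply fresh water and check for bubbles.
2. The inherited settings may be wrong. Load a default configuration, confirm the objective, set the pinhole to 1 Airy unit, and check laser power, gain, dichroic and detection windows.
3. The correction collar may have been moved. Set it to the coverslip thickness, usually 0.17 mm, and adjust for the brightest beads.

The quickest way to separate these is to view the beads through the eyepieces. A dim, hazy image points to the lens or immersion, while a bright, crisp one points to the scan settings or lasers. If they stay dim with a second objective and default settings, send the bead images to the facility manager, as laser output or alignment may need attention.

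Meanwhile, keep the gels dark in PBS at 4°C and re-expand them before imaging. Once the beads look right, save your own configuration.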